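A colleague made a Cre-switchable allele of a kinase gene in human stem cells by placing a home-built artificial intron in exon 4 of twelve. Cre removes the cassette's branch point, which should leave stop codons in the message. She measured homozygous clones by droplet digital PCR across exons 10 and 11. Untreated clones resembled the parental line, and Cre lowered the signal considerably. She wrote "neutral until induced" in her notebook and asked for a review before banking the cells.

Most people would first repeat the digital PCR with more clones, but greater precision cannot show whether the counted messages are intact. The cassette splits exon 4 into an upstream part, A, and a downstream part, B. Its donor, which survives Cre, can splice straight to exon 5. At an affected locus, this drops B from some transcripts before Cre and essentially all afterwards, yet they still contain exons 10 and 11. Results differ between alleles and the frequency is unknown, so she should test her own clones.

1. Above all, measure the junction of B with exon 5 alongside the distant junction in parental, untreated and Cre-treated cells. Divide each concentration by that of a reference transcript, then express it as a percentage of the parental ratio. With qPCR, use 100 × 2^(−ΔΔCt). A lower value at the B junction supports skipping.
2. Check that B's length is not divisible by three and that joining A to exon 5 creates an early stop. Otherwise, choose another site, because in-frame skipping could preserve a working kinase. Unchanged splice prediction scores do not exclude skipping.
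3. Run RT-PCR on all three samples from exon 3 to several downstream exons. Skipping gives the wild-type length minus B, while retention adds the length of the cassette or its remnant. A primer inside B cannot detect skipping.
4. Sequence the faint bands as well as the main one. Extra bands shared with parental cells suggest native isoforms.
5. Look for rare retention with a cassette primer, a synthetic positive template and controls without reverse transcriptase. A product linking the cassette only to B may be excised RNA, and finding retention does not exclude skipping.

A shortfall at the B junction before Cre suggests a partly impaired allele, so phenotyping would need both parental and untreated controls. After Cre, leftover distant signal is compatible with a null if B is absent and the frame is shifted. She should confirm protein loss if possible.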